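ICA-AROMA is designed to strip head-motion artefacts from functional brain scans. It begins with random values, and different beginnings leave different amounts of motion behind, sometimes changing which processing method wins a comparison. Fixing the seed makes the answer repeatable, but only by preserving one arbitrary outcome.

In general, a calculation that remembers its random history cannot measure all its own uncertainty.

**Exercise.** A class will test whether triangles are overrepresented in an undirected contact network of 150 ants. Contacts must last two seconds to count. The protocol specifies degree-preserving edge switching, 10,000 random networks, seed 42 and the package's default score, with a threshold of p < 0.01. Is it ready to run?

**Solution.** Every student will follow the same random path, just as a denoiser with a fixed seed does. Each network along that path is an edit of the previous one. Should the path dwell among similar networks, triangle counts will vary too little, and the whole class could agree on social clustering that the evidence does not support.

The protocol needs two changes. First, replicate the run. Directed biological networks can yield widely different significance from separate sets of 10,000, although how often undirected ones do is unknown. Assign at least four seeds, save every count and compare histograms, which should nearly coincide if sampling is adequate. Otherwise, raise the switches before and between samples, and record "unresolved" if that fails.

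Second, name the statistic. The default may be concentration, meaning triangles as a fraction of connected triples. Counts and concentrations can disagree for directed or larger subgraphs, but for undirected triangles with fixed degrees they rise together and give the same empirical p-value, so here simply state which you report.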